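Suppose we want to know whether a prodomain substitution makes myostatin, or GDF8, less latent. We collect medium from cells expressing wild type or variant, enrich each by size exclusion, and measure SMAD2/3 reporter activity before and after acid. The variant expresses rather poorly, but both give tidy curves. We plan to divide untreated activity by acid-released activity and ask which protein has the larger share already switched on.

Your conclusion rests on that denominator. Acid may also activate host material, perhaps latent TGFβ, although nobody has pinned that down. It would look just like myostatin, quiet at first and dose-dependent afterward, and a standard curve would convert it without complaint. Because you load more of the poorly expressed preparation, you inflate its denominator more, and a leaky variant could look normal.

So build the ratio from activity that the selective antagonist GASP1 blocks. Activate for an hour at pH 2.5 and neutralize. Assay treated and untreated samples below saturation, each with and without 100 nM GASP1, checking that it shuts off comparable mature GDF8. Convert to GDF8 equivalents, take unblocked minus blocked, and multiply by the dilution. Only then divide.

What should remain under GASP1? It should be about what you get from empty-vector medium, identically purified and acidified. Check that dilutions agree and that you recover standard spiked into that mock. If background dominates, clean up the protein first.

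Then confirm activation using the protease TLL2, transfected into reporters a day ahead, with mock, antagonist and protease-free controls. Its efficiency may differ from acid's, so the numbers need not match.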